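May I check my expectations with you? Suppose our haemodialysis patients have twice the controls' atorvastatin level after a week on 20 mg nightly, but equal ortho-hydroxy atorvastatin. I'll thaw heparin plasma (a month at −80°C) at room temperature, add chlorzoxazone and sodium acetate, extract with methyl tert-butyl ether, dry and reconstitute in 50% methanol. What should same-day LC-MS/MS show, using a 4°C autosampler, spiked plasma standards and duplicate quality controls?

The instrument measures each compound's ion signal relative to chlorzoxazone. Atorvastatin and its ortho-hydroxy metabolite differ by 16 mass units and are read separately, so erasing a twofold difference requires something that treats the two groups very differently.

Degradation is an unlikely candidate. A month at −80°C, an ordinary thaw and several hours at 4°C should cost little of either compound, roughly 10% or less. A shared proportional loss would leave the group comparison intact, whereas hiding the difference would require patients' samples alone to lose half their atorvastatin.

Extra signal could come from circulating lactones, which hydrolyse to the measured acids in warm plasma. Quality controls containing only the acids would miss this. Hours on the bench could matter, but conversion during a prompt thaw and buffered extraction should be modest and in the same direction in both groups. Moving tubes onto ice as soon as they thaw keeps it small.

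Uraemic plasma could also alter ionisation, which chlorzoxazone will track imperfectly. This is the largest uncertainty and could shift patient values by roughly tens of percent. However, a change in the chlorzoxazone signal scales both analytes together and cancels from the parent-to-metabolite ratio. If the groups were really identical, that artefact would make both compounds appear raised or lowered, rather than doubling only the parent. Erasing the pattern would require about twofold selective suppression of atorvastatin relative to its close chemical relative, which is much less likely. Raw internal standard areas and a spiked patient extract would show any substantial bias.

The run should therefore show roughly twice as much atorvastatin in the haemodialysis patients, broadly similar ortho-hydroxy atorvastatin, and a metabolite-to-parent ratio about half that of the controls. The planned storage and same-day handling should preserve that pattern.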